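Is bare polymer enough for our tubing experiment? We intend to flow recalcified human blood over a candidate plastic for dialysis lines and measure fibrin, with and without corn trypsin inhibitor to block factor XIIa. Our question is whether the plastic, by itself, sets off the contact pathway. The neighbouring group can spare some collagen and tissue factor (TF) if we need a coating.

Best answer: Yes. Coating matters when you are testing a factor XIIa blocker's effect on fibrin at arterial shear. In human blood at 1,000 s⁻¹, corn trypsin inhibitor removes more fibrin on collagen/TF than on collagen, which scarcely clots, although reports conflict between labs and anyone doing that work should confirm it locally. You, however, are asking what the plastic triggers by itself. Collagen would cover the material, and TF would introduce a second trigger. Leave the polymer bare and TF-free, and compare fibrin with and without the inhibitor as planned.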